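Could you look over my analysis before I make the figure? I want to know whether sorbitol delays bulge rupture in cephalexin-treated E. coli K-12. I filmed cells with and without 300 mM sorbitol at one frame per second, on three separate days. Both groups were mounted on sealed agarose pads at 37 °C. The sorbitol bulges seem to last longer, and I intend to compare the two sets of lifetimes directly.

The usual approach is to compare treated bulges with a pad baseline, and it falls short when the treatment arrives by perfusion. Flow can pull bulges off their cells, after which they stop growing and linger, so the osmolyte gets credit for a delay it may not have caused. Both of your groups sat on sealed pads, however. No medium flowed past either, and your pads without sorbitol are already the right control. Go ahead with the direct comparison.

Start each clock when the fitted radius passes a fixed, resolvable threshold, such as 0.2 μm, and stop it at rupture. For cells with several bulges, use the first to burst. Take the final radius from the frame before rupture, and tally events shorter than one second separately. Censor any bulge still intact when the movie ends.

Plot survival curves for the two groups. Because lifetimes tend to be roughly exponential, use bootstrap intervals and a distribution-free comparison that allows for censoring. If the delay holds across your three days, you can attribute it to adding sorbitol.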